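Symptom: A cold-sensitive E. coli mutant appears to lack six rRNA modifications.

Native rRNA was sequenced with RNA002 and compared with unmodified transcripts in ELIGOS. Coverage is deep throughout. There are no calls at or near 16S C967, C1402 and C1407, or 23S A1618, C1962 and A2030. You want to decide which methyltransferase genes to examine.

Action: Start with rlmJ. Of these six sites, only its target, m6A2030, is normally called in wild type. The other five are usually missed even when modified, including the chemically identical m6A1618, so record them as undetermined. Labs report mixed results, so verify each site's detectability in the identically processed parent.

Next, compare error rates at A2030. A match to the unmodified transcript supports loss, an intermediate value suggests partial methylation, and a match to the parent suggests a threshold artefact. Confirm any reduction by SELECT or oligonucleotide mass spectrometry.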